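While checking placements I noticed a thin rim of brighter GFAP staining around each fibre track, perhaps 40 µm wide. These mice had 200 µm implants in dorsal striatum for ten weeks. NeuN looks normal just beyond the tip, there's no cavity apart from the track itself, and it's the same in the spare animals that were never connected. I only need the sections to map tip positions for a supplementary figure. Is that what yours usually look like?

That's the normal appearance of a chronic fibre track. A thin GFAP rim is the expected astrocyte response after ten weeks, and normal NeuN with no extra cavity argues against meaningful damage. Seeing the same rim in unconnected animals points to the implant itself, so go ahead with the mapping.

1. Follow each track through adjacent sections and take the centre of its deepest, flat end as the tip. The GFAP rim makes a handy outline.
2. Match that section to the atlas using the ventricle, corpus callosum and anterior commissure, since tissue shrinkage makes raw depths less reliable.
3. Plot one symbol per tip, coded by group, alongside a representative image with a scale bar.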